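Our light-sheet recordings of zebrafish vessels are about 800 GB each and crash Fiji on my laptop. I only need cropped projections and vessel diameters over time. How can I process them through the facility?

Ask the facility for an analysis workstation or cluster account with direct access to the data, and use your laptop only to connect remotely. The job is to crop and project one timepoint at a time, so the whole recording never enters memory. A machine with 64 to 128 GB of RAM and a few terabytes of fast scratch space is usually plenty. Send them the file format, size of one stack, number of timepoints and channels, and an example of the vessels you want. Ask about charges and existing scripts too.

On that machine, open the recording in Fiji as a Bio-Formats virtual stack, or in BigDataViewer if the format suits it. Choose your crop and z range, checking the first, middle and last timepoints because embryos grow and drift. Then have a macro load just that region, make a maximum projection and save it as a 16-bit TIFF for each timepoint. Test ten timepoints first, and confirm that pixel size and frame interval survive. Five hundred projections of 1,000 by 1,000 pixels come to about 1 GB per channel, which your laptop can handle.

For diameters, correct drift, draw lines 5 to 10 pixels wide perpendicular to each vessel, and extract intensity profiles over time. Use full width at half maximum for a filled lumen, or the distance between wall peaks for an endothelial label. The VasoMetrics macro helps automate the former. Keep the projected slab thin, since overlapping vessels inflate widths, and check a few measurements against the original slices.

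If you have many recordings, Python with Dask on the cluster is easier to batch. Conversion to OME-Zarr is worthwhile if you'll revisit the volumes, while Imaris or arivis helps with vessels that need measuring in 3D. For multiview data, try the best single view before fusing.

Keep the raw files in archived storage, since scratch space is often purged, and crop during acquisition next time.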